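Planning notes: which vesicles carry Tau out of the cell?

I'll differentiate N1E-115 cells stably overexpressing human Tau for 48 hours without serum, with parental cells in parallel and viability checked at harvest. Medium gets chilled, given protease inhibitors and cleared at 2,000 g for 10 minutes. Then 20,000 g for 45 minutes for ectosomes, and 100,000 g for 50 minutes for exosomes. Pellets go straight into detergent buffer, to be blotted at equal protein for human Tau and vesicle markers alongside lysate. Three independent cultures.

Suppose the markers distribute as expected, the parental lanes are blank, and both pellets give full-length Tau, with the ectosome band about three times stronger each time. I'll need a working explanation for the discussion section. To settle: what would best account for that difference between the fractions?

Let's start with what equal loading measures, which is Tau per unit of pellet protein. We can picture a 400 nm ectosome beside a 100 nm exosome. The larger vesicle has 64 times the volume and 16 times the surface, so it has four times as much lumen per unit of membrane. If we roughly allow 100 mg/ml of luminal protein and 4 mg per square metre of membrane protein, cytosol supplies about 60% of the ectosome's protein and 30% of the exosome's. Passive capture alone therefore gives us around a twofold difference. Tau also associates with the inner plasma membrane and cortical cytoskeleton, where ectosomes bud, which could readily supply the rest.

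We should ask whether free Tau sticks to the outside, since it has basic regions that bind anionic lipids. However, its concentration in medium is probably nanomolar or less, against micromolar inside overexpressing cells, and physiological salt weakens that binding. Small vesicles also offer more surface per unit of protein, so indiscriminate sticking would favour exosomes. To produce our result, binding would have to be both substantial and selective for ectosomes. Their exposed phosphatidylserine makes some preference possible, but it is unlikely to dominate. Protease treatment with and without detergent would establish how much is enclosed.

We might also suspect fragments of cells dying without serum. These could sediment at 20,000 g, but serum withdrawal is a normal way to differentiate this line, and good viability with the expected markers would make debris a poor leading explanation.

Our best working explanation is that Tau, as a cytosolic and membrane-associated protein, is captured more readily by large vesicles budding directly from the plasma membrane than by small ones formed inside endosomes. We need no dedicated sorting mechanism. We should report roughly threefold enrichment per unit of protein, since each route's share of total export also depends on its yield.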